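Take the calcium away from tiny, negatively charged lipid bubbles in low-salt buffer, and a transporter embedded in them can fall silent. Restore it and transport resumes, even if the protein's calcium sensor has been removed. Magnesium works too, probably because the membrane just needs doubly charged ions to stay stable.

The difficulty reaches well beyond biochemistry. A with-and-without experiment measures everything an ingredient does, including the dull things that many substitutes would do equally well.

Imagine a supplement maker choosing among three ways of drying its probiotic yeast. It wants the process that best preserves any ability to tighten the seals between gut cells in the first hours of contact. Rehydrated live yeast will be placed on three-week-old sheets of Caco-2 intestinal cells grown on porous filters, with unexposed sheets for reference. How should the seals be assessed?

This is another with-and-without experiment. Just as calcium reaches the membrane as well as the protein, yeast occupy the sheet's surface as well as possibly influencing its seals. The customary measurement, electrical resistance across the sheet, cannot tell where an obstacle to current lies.

As it happens, both friendly and harmful yeasts raise that resistance for about six hours, even in cases where the seals are loosening. Accumulating cells may be responsible, though this is unproven. The maker could crown a winner that tightens nothing.

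The biochemist can even things up with magnesium, but there is no established way to cancel the yeast's contribution. Resistance should be kept for yeast-free samples, such as filtered culture fluid. With live yeast, add the dye Lucifer Yellow above the sheet at 1 mg/mL, and measure fluorescence underneath at the outset and hourly for at least seven hours. Credit a process only if its yeast reliably let less dye through than the unexposed sheets do.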